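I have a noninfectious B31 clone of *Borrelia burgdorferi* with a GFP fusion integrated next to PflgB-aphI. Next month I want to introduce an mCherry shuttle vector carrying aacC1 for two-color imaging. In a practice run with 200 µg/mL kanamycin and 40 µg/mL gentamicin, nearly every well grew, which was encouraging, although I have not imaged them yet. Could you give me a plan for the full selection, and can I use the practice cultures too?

A plate full of growth can arise when the recipient already tolerates the selecting drug. Your kanamycin cassette can make cells about four times less sensitive to gentamicin, moving the minimum inhibitory concentration (MIC) to around 80 µg/mL. Wells at 40 µg/mL can therefore fill with cells that never received mCherry. Plan on 200 µg/mL kanamycin plus no less than 80 µg/mL gentamicin, and verify that dose on your GFP clone first.

Titrate that clone alongside unmarked B31 and an established aacC1 carrier. Use twofold steps, such as final gentamicin concentrations from 5 to 640 µg/mL, with at least two wells each. Combine 100 µL of drug at twice its final strength with 100 µL of cells at 20,000 per mL.

After four or more days at 34°C under 5% CO2, search at least five dark-field views in each well, scoring any motile cell as growth. Return the plate for several days to see which wells turn orange or yellow. Read the MIC as the lowest dose with red medium and no motility.

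Select at or above your clone's MIC and comfortably below the aacC1 carrier's. If your clone reads 80 µg/mL, I would use 160, because a selection holds more cells for longer. That doubling is a judgment that has not been validated in sequential transformations. Carry cells electroporated without DNA through the entire selection at matching density, and distrust the selection if they grow.

Your practice cultures may still contain real transformants. Passage them at the new dose next to the GFP parent, and check whatever survives by PCR for the mCherry construct.

These approximate doses have a narrow basis in liquid culture, so repeat the titration if you switch to semisolid plating, another background, or a different cassette.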